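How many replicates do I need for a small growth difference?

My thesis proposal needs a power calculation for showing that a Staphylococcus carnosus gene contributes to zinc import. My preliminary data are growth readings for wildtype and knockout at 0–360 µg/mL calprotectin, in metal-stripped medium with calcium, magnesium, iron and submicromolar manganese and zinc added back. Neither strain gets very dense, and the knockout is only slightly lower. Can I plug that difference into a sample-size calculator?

Best answer: Get a new effect size first. Calprotectin is probably starving both strains of manganese, dragging wildtype down and shrinking the gap. More replicates won't restore it. Rerun your main series with 25 µM MnCl₂ and omit the zinc. Your top dose ties up 360 ÷ 24 = 15 µM manganese, so only zinc should be limiting. Normalize each strain to its zero-dose growth and use that difference and variance in the calculator. Reports from other labs are mixed, so check that your strains tolerate this manganese level and that the gap really widens.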